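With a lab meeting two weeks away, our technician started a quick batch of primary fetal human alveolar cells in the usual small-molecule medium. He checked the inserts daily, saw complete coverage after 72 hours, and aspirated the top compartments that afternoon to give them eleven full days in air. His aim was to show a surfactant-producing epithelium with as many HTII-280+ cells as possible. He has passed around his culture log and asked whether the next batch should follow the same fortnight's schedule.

He should divide the next fortnight into seven days submerged and seven days air-lifted. Full coverage comes before most type II cells have appeared, and they accumulate better under liquid, so his extra days in air came at the expense of the cells he wanted. The first week builds that population, and the second matures its junctions and surfactant production. When time allows, he can extend each phase to fourteen days. The best timing is not firmly established, so he should confirm it by counting HTII-280+ cells in early- and late-lifted inserts harvested together.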